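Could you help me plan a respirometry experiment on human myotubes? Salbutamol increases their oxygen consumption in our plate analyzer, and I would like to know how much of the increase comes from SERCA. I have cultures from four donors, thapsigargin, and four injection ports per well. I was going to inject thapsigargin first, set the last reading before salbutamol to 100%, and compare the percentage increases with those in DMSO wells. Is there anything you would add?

I would change your reference reading before anything else. In fat cells, thapsigargin can push resting respiration upward without moving the stimulated peak. If your myotubes do likewise, your percentages will show inhibition even when both groups reach the same rate. Subtracting thapsigargin-only wells won't help, since that assumes the drug and salbutamol effects are additive.

Take untreated readings first and call them B. Deliver thapsigargin or DMSO from port A, then read every six minutes for roughly an hour to get D. Deliver salbutamol next and find the peak, P. Use your remaining ports for oligomycin, which tests whether the response is ATP-linked, and antimycin A.

For each donor, plot the traces and use group means to work out the sensitive fraction, 1 − (P − B)drug / (P − B)DMSO. You have a case for SERCA only if P − B drops and the cells remain healthy.

The evidence behind this advice comes from cultured mouse adipocytes, so check D − B yourself, as muscle may differ. I would also measure headroom with FCCP in spare wells and confirm your conclusion by knockdown.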